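A self-removing resistance cassette is meant to keep baker's yeast drug-resistant until you switch on its excision. But the SAT1-flipper's maltose promoter leaks in this species, probably ejecting the cassette continually. Correct clones grow badly in selective broth and can be mistaken for failures.

Sediment ecologists add octyne to stop bacteria oxidizing ammonia, then credit whatever continues to archaea. Yet the bacteria can keep working, possibly because sediment soaks up the inhibitor, and the archaea get too much credit. In both fields, something merely turned down is counted as stopped.

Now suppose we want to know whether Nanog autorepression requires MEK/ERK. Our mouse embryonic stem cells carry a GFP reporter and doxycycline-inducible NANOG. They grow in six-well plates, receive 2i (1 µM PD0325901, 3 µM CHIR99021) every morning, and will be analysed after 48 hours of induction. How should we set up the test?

The MEK inhibitor, PD, is our octyne, and ERK our supposedly idle bacteria. Any repression driven by leftover ERK would be credited to another pathway.

And 2i can leave ERK active. With CHIR present, phosphorylated ERK can return from about eight hours after feeding, even without induction. Laboratories differ on this, so blot phosphorylated and total ERK at intervals across both days.

Make your main test 1 µM PD alone in serum/LIF, alongside no inhibitor, CHIR alone and both. Adapt for two passages, and pair induced with uninduced cells throughout. Infer dependence if repression vanishes where ERK stays suppressed and persists where it recovers.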